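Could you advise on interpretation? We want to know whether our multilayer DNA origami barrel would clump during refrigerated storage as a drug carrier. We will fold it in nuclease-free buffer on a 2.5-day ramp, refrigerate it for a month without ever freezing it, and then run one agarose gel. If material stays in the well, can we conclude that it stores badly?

Freeze-thaw damage is the usual suspect, but your sample will never freeze. I'd look at the very prolonged preparation, since processing beyond what is needed can degrade a product before its test begins. Bacterial extracts, for instance, make less protein after excessive sonication, possibly because interfering debris is released. Your barrels may spend days warm after folding, probably associating as they wait. You could blame the refrigerator for clumps that were there from the start.

A long ramp isn't the cautious choice. Complex origami can fold in 1–4 hours over a narrow range, even above 60 °C, and the remaining hours seem mostly to contribute aggregates. Track light scattering through 1 °C cooling steps, about 30 minutes each, to see where and how fast it rises. Denature your storage batch at 67 °C, dwell only at those temperatures, and cool rapidly to 4 °C. Run a gel that day as your baseline.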